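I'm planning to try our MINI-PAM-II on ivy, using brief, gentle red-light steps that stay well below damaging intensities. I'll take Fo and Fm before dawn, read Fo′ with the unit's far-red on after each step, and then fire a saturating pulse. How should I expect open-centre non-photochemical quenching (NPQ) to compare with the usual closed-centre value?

Best answer: People will warn you about photoinhibition, but your light doses make that unlikely. I'd look instead at the switch you flip between baseline and measurement. If it nudges the meter as well as the specimen, you record both effects, and a weak response can be swamped.

On that model, far-red can make the measuring light slightly stronger. Your gentle steps will barely lower Fo′, so the boost could cancel the drop or even lift Fo′ above Fo. If your unit is affected, expect open-centre NPQ to look too low, possibly negative. The true ratio in ivy is something you'll have to measure.

Toggle far-red on a piece of inert fluorescent material at your settings, and divide your far-red readings by the on/off ratio. Subtract photosystem I fluorescence throughout. Then use F′ from just before each pulse, with centres reopened, to fit Fm/F′ − 1 against Fm/Fm′ − 1 for each leaf. Each pair is nearly simultaneous, and the slope should match your corrected open-to-closed ratio.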